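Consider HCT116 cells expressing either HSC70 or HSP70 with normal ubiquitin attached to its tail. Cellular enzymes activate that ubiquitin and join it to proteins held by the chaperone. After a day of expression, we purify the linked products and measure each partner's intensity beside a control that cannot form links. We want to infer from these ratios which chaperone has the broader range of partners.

Suppose conjugates form at rate c and decay with rate constant d. Their steady-state amount is c/d, so enrichment over background b is roughly 1 + c/(db). Rapid destruction therefore pushes enrichment toward one, however real the binding.

Chains on the fused ubiquitin's lysine 48 probably raise d for HSC70, which can lose essentially every hit while HSP70 is spared. Build both baits with K48R ubiquitin, blocking those chains, before comparing counts. Because this mechanism is inferred from one cell line, cross-check your conclusion by proximity biotinylation.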